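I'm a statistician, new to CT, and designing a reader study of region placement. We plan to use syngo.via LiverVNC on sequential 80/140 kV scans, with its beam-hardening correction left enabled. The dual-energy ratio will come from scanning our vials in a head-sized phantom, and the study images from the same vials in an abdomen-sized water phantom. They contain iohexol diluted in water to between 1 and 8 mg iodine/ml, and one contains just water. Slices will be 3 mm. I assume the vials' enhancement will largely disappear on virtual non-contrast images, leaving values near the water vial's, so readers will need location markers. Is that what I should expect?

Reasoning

I would start with how much signal has to be removed. In an abdomen-sized phantom, iodine contributes roughly 40 HU per mg/ml at 80 kV and about half that at 140 kV. The strongest vial should therefore read around 320 and 160 HU, comfortably within the range of ordinary contrast imaging.

The change in phantom size is the first possible problem, since a larger object hardens the beam and alters the iodine ratio. With a ratio near two, an error of 0.1 would leave about 15 HU in the strongest vial and 2 HU in the weakest. The enabled beam-hardening correction is meant to account for object size, so I see no reason to expect a gross mismatch. Even that illustrative error would remove over 90% of the enhancement on a blended image.

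Next, LiverVNC models fat, soft tissue and iodine, whereas these vials contain water. But water lies close to the line between fat and soft tissue, so any offset should be small and shared with the water vial. The organic part of iohexol adds only about 9 mg/ml at the highest concentration, partly offset by displaced water, so it should contribute just a few HU.

Sequential acquisition can cause misregistration in patients, but stationary vials neither breathe nor change concentration between scans. At 3 mm, I would expect pixel noise of the order of 10 to 20 HU, depending on dose. A faint residual might be detectable in the strongest vials, and the vial walls may show, but neither would reliably guide placement across the whole series.

So yes, I am fairly confident that the enhancement will largely disappear, leaving values near the water vial's, probably within about 10 to 15 HU. Go ahead as planned, with location markers.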